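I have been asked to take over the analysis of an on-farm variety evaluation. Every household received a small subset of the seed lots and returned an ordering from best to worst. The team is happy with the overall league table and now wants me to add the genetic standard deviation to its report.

A convincing league table does not tell me that the distances are right. Distances are learned from upsets, and outstanding or hopeless varieties produce almost none. Their variances balloon, their weights vanish, and the estimated SD tends to shrink while the order still holds.

So my first question is whether replication matches the spread. With genetic SD less than twice the residual, around 30 households per variety should generally be enough. With more spread, I may need upwards of 100.

I will fit Thurstonian means m with unit residual variance, then find quasi-variances q by minimizing the sum over pairs of [log(qi + qj) − log Var(mi − mj)]². REML on m, with random varieties and weights 1/q, gives the genetic variance. Runaway q values at both ends of m are my warning, even if the software converges.

I cannot judge replication from my estimate alone, since a low answer would falsely reassure me. The cutoffs also come from a narrow set of simulations. I will therefore generate data for our design at larger true SDs, rank them, repeat both stages, and record bias and failed fits. If recovery is poor, I will ask for more households or report just the order.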